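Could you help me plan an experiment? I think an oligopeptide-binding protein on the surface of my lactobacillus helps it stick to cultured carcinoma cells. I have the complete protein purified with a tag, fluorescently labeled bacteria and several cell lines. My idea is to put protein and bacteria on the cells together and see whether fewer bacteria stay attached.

Find out first what your protein sticks to. An adhesin that binds both partners can bridge them and reverse the result you expect. At 10 µg/ml, full-length Lp_0018 increases attachment of Lactobacillus plantarum WCFS1 to carcinoma cells roughly ten- to thirtyfold. Yours may act similarly.

1. Incubate the protein with intact bacteria and, separately, with host cells. Wash, and detect the tag by flow cytometry. Count even faint bacterial binding, since a weak binder can double adhesion. Look also for clumps, which could inflate the signal.

2. Compare adhesion with your protein and with bovine serum albumin. If yours neither binds bacteria nor increases adhesion, keep it as your competitor.

3. Otherwise, remove the N-terminal region and retain the substrate-binding domain. This is the step that eliminates enhancement by Lp_0018. A predicted structure might help you place the cut.

4. Repeat both binding tests. The fragment must bind host cells and leave bacteria alone. Move the boundaries if it fails on either count.

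5. Set up fragment, full-length protein and albumin in parallel, each at 10 µg/ml, with labeled bacteria at an OD600 of about 0.5. Incubate for one hour, wash three times with phosphate-buffered saline and measure bound fluorescence.

6. Express each result relative to albumin. The Lp_0018 fragment, which probably takes up host sites used by the native protein, removes about a quarter to two thirds of adhesion on most carcinoma lines. A line can also show no reduction, so follow a flat result with a higher dose or another line before dropping your candidate.

7. Other adhesins may use the same sites. If your fragment inhibits, keep the candidate and, where your strain permits, confirm its role by deleting and complementing the gene.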